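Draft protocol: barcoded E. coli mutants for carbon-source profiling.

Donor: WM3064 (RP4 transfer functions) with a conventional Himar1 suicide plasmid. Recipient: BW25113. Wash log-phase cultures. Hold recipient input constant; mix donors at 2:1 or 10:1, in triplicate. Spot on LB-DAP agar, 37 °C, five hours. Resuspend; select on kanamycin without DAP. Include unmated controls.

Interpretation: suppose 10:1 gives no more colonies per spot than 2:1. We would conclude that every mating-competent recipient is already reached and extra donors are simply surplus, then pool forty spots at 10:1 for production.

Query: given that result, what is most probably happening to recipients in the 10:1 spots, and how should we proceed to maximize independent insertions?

A flat colony count could mean saturation, but I am really looking at the product of surviving recipients and the fraction that acquire an insertion. If extra donors raise the second while lowering the first, I get the same plateau.

Could transfer be happening without yielding colonies? Restriction is an unlikely obstacle because BW25113 lacks functional EcoKI restriction. Donor carryover should be suppressed without DAP, and the unmated controls will reveal background resistance. Limited transposition lowers the yield, but does not by itself explain why additional deliveries achieve nothing.

Recipient loss is harder for me to dismiss. RP4 transfer machinery can damage the cells it engages, and many simultaneous contacts can be lethal, much as in lethal zygosis with F. A recipient held for five hours among ten times as many donors is heavily exposed. Since the suicide plasmid ordinarily carries no entry exclusion function, receiving it should give no protection from further contacts. The donors also grow on DAP and compete for nutrients, which could add to the shortfall. Unmated controls plated only on kanamycin would show neither effect.

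My leading expectation is therefore that recipients at 10:1 are being injured or killed, offsetting any gain in transfer. I am moderately confident about killing specifically, and much more confident that the plateau cannot establish saturation. Even at equal yield, I see no benefit in the higher ratio.

Before production, I would repeat the small mating at 1:1, 2:1 and 10:1 alongside recipient-only spots, counting viable recipients on LB without DAP or kanamycin at the start and finish, as well as insertion colonies. A fall below input would demonstrate killing, while a smaller increase could also reflect competition. I would plan the forty spots at 2:1, moving to 1:1 if it yields as well, and gain further independent insertions by adding spots and selecting directly without outgrowth.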